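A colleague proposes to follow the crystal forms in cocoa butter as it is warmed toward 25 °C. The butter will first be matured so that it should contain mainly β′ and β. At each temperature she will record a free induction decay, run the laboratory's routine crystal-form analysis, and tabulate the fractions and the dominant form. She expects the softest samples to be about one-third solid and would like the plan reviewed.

The analysis needs changing if it is the customary three-term fit with a single fixed sinc. In such butter, that fit attributes around a fifth of the signal to α unseen by diffraction, and her softest samples could be given the wrong dominant form. An inflexible sinc may be responsible, or poorly chosen constants; neither is established.

She should follow roughly 100 µs of free induction decay with a CPMG train covering the liquid, then fit everything together, adjusting non-negative amplitudes alone.

The α basis comprises 20 functions exp[−½(t/T)²], spaced linearly across T = 11–13 µs. The β/β′ basis comprises 40 functions exp[−½(Bt)²]·sin(At)/(At), spaced linearly across A = 0.145–0.190 µs⁻¹. B is refined from about 0.06 µs⁻¹, then locked. Three banks of 100 log-spaced exponentials describe additional β/β′ (T = 17–45 µs), semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s).

Each class's share of the total amplitude is a semi-quantitative fraction, with most excess α removed. Proceed with this revision, checking key assignments by diffraction.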